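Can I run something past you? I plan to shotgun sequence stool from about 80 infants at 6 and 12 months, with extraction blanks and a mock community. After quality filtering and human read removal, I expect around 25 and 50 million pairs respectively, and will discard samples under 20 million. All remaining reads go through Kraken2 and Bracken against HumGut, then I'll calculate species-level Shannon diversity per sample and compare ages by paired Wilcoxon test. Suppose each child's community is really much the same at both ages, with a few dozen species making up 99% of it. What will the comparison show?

Let's start with the twofold depth difference, since extra reads could reveal more rare species at 12 months. Shannon sums −p ln p, so we need to know how much those species weigh. The few dozen making up 99% are already measured very precisely at 20 million pairs, and doubling the reads leaves their expected proportions unchanged.

Now we take the tail. With a Bracken threshold of, say, ten reads, newly detected species sit near three parts in ten million. Each adds roughly 0.000005, so even 200 extra species add only about 0.001 to an index of perhaps 2–3. Kraken2's misassignments mostly scale with depth, so they contribute similar proportions at both ages.

Could a paired Wilcoxon test pick up such a tiny, consistent shift? It could if the pairs were virtually identical, but ordinary stool and extraction variation should move Shannon by roughly a tenth, swamping it.

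So we should see similar Shannon diversity at both ages, with paired differences centred near zero and most likely a nonsignificant test. Raw species counts could rise with depth, but your Shannon comparison is sound as planned, without rarefying.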